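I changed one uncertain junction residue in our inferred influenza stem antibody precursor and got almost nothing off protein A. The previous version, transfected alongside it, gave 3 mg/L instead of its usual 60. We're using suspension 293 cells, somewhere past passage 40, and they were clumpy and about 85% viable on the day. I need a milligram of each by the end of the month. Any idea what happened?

Your cells are the likeliest cause. The unchanged antibody fell twentyfold too, and a clumpy, late-passage culture at 85% viability often transfects badly. You can't judge the new residue from this run, because even a modest further drop would leave almost nothing to recover.

1. Replace the cells today. Thaw an early vial and give it about three passages, until it is doubling roughly daily and is above 95% viable. Allow 10 to 14 days, or borrow a healthy culture to save that time. Test the old one for mycoplasma, and check CO2, shaking and medium so the new cells don't go the same way.
2. Rule out the shared DNA and reagent. A poor prep of the common light chain plasmid, or old PEI, would hurt both antibodies. While the cells recover, check DNA concentration and integrity, get whole-plasmid sequencing of all the constructs, and use fresh transfection reagent.
3. Check the purification if you kept the samples. Measure IgG in the supernatant and flow-through by ELISA or anti-Fc blot. Little in either means poor expression, whereas plenty in both means failed capture, so reload onto fresh resin at neutral pH.
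4. Suspect the residue only if the original recovers and the variant doesn't. Heavy chain in the lysate with little secreted would suggest a folding or assembly problem. Try expression at 32 °C or the next most plausible residue, which is worth cloning now as insurance.

Given the deadline, go straight to 100 mL of the original and 200 to 300 mL of the variant once the cells are healthy. That should give about 6 mg of the original, and a milligram of the variant even at 5 mg/L. Measure titers on day 3, keeping spare cells growing for a second transfection, and harvest on day 5 to 7.

If you have under three weeks and can't borrow cells, send the plasmids to an expression core or company now.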